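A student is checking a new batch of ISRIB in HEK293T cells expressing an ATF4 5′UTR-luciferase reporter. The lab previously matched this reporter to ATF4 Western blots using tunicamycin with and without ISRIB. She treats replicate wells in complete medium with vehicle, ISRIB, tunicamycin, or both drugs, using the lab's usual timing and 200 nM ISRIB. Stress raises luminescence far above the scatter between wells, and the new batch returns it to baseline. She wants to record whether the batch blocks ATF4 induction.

**Question 1. Can she take the luminescence at face value?**

Yes. The reporter can exaggerate inhibition during cysteine/methionine starvation, when it is weakly induced and ISRIB can silence it while only partly lowering ATF4 protein. Her cells received tunicamycin in complete medium. Under this ER stress the two readouts agree, and it is the very condition in which her lab checked the assay.

**Question 2. How should she express the effect?**

She should use ordinary fractional inhibition, (S − I)/(S − U). Here S is the mean for tunicamycin alone, I is the mean for both drugs, and U is the vehicle mean. Her induction is much larger than the scatter, so the denominator is dependable. Because I is about equal to U, the fraction is close to 1. The wells given only ISRIB show whether the compound shifts the resting signal.

**Question 3. What should go in her notebook?**

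She can record that the batch is active and essentially blocks tunicamycin-driven ATF4 induction at 200 nM, as measured by the validated reporter. She needs no further blot before putting it into use.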